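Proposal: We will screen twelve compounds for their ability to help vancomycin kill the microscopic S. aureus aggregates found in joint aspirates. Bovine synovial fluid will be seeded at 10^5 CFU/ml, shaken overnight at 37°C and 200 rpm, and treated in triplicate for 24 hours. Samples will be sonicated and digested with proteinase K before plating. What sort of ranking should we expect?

Review: Undercounting of stuck-together cells is the obvious concern, but the dispersal step addresses it. I am more interested in the wait before treatment. When a test material keeps developing, the length of that wait decides what gets tested.

Here the material is the aggregate. Under these conditions S. aureus can reach 5–30 µm in about 6 hours and form visible clumps by about 9. An overnight culture will therefore probably rank the compounds against clumps. These also occur in infected joints, but they may respond differently, and the screen could discard a compound that works on its stated target.

Please time the dose by aggregate size. Results are mixed between laboratories, so pilot your isolate and fluid lot in the screening plate. Before, at and after 6 hours, inspect whole wells, then stain with SYTO 9 and measure aggregates by confocal microscopy. Dose when most cells lie in 5–30 µm aggregates and no clumps are visible, restarting with a shorter incubation if any appear. Before calling a hit broadly effective, test it on a second plate grown until clumps can be seen.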